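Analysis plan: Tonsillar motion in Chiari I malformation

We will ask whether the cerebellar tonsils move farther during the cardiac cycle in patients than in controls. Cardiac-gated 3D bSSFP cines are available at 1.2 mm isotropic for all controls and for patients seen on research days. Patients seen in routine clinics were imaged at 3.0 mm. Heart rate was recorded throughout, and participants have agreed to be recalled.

Eligibility. The primary comparison will include only 1.2 mm acquisitions, and clinic patients will be invited for rescanning. We will use phase-based optical flow, whose estimates can rise at voxel sizes above about 1.8 mm despite harmonized matrix and physical smoothing. Since only patients have coarse scans, including them could manufacture the difference we seek.

We will not assume that partial volume attenuates motion. Displacement is inferred from intensity, and signal variation where tonsil and fluid share a voxel may be mistaken for travel. An equal error in voxels is also 2.5 times larger in millimetres at 3.0 mm. Neither explanation has been tested and the bias is unquantified, so no correction will be applied.

Estimation. Volumes will be padded in image space to a single matrix, preserving spacing and equalizing filters. A complex steerable pyramid with six orientations will yield each frame's responses R, amplitudes A and phases φ. We will concatenate five copies of the cycle and filter the phase changes Δφ to cardiac harmonics one through four. Spatial gradients will follow ∇φ = Im(conj(R)∇R)/A², with R demodulated for differentiation and the carrier restored analytically. Displacement u will minimize Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels and a Gaussian window W, and will be converted to millimetres.

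Tuning. Levels and temporal bands will be amplified individually and retained if their motion is coherent. The window will widen from σ = 6 mm until the field settles, after which all settings will be locked.

Checks. We will screen for global flicker, compare heart rates and mask structures exceeding 1.5 voxels of motion, such as the basilar artery. Volunteers will undergo duplicate scans at both resolutions, with time-integrated phase-contrast velocities as an amplitude reference. Coarse data will enter a secondary analysis only if resolution differences fall within repeat variability. The reported outcome will be peak apparent tonsillar displacement.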